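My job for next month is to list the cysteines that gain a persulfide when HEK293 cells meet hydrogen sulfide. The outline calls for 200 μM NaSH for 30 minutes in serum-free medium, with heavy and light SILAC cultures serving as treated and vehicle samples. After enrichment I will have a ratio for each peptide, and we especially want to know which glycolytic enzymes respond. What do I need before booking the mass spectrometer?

I need evidence that the treatment takes. In HEK293 cells, this NaSH pulse measurably raises almost no persulfide sites, whereas the polysulfide Na₂S₄ raises nearly all those quantified. My list could come back practically empty.

Still, labs get different results, and nobody knows why. Sulfide salts do lift total persulfidation in several other cell types over 1 to 24 hours.

So I'll first put vehicle, NaSH and a Na₂S₄ positive control through our own enrichment, with both donors at 200 μM for 30 minutes. I'll book the full NaSH run only if it beats vehicle.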